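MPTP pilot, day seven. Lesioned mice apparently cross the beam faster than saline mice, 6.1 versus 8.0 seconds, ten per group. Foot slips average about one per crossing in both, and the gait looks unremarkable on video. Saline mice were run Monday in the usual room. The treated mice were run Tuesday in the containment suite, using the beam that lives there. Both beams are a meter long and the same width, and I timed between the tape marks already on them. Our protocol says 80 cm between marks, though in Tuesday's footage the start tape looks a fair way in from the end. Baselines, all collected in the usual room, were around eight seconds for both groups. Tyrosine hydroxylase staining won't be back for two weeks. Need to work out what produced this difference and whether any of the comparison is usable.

My best bet is a shorter timed distance on the containment beam. At baseline speed, 10 cm per second, 6.1 seconds would mean marks about 61 cm apart. I need to measure both beams before anyone moves the tape.

If that's it, I can retime the videos over a matching stretch. If both spans are 80 cm, the unfamiliar room's lighting or noise may have hurried the mice. Either way, treatment is confounded with room and day, so the comparison is only descriptive. Similar slips don't rule out a lesion, since MPTP mice often show little beam deficit.

I'll rerun both groups this week in containment, habituated, interleaved and scored blind over a measured 80 cm, and let the staining establish whether the lesion took.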